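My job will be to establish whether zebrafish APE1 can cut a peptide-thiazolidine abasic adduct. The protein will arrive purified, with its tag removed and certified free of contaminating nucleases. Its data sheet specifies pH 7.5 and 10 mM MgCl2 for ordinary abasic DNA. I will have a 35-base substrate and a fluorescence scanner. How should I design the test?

A stray nuclease could fake a positive, but the certification makes that unlikely. What bothers me is letting conditions meant for one case decide another, since a real capacity can stay hidden far from its optimum. Cool-adapted fat cells can likewise lose their respiratory advantage when assayed at the conventional 37°C, though nobody knows why. The data-sheet buffer could be my 37°C, leading me to write off a cleavable lesion.

Human APE1 barely cuts this adduct in that buffer even at micromolar levels, but 20 nM cuts it slowly at pH 6.8 with 0.1 mM MgCl2. I can only suspect this of the fish protein. I will therefore try both buffers with 0.1–600 nM enzyme, beside abasic and enzyme-free controls, for 40 minutes and longer if necessary. I will count incision as real when adduct loss exceeds background and a 3′ label reveals a slower fragment still carrying the peptide.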